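Does an undamaged leaf make a good sample? Wheat can be ranked for hardiness by freezing leaves and measuring their fluorescence. Freshly hardened leaves predict winter survival badly, while equally intact late-winter leaves do better, possibly because natural frosts prepare their membranes. Appearance and a uniform test do not reveal or cancel what a specimen has been through.

**Exercise**

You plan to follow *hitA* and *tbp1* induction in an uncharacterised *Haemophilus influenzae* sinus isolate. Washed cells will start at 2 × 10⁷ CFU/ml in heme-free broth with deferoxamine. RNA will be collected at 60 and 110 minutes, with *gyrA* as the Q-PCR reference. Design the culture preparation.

**Solution**

The period before the assay is unspecified, and physiology established then tends to persist. Seed growth corresponds to the leaf's winter, and rising counts to its healthy appearance. Here hardship harms the sample, so the remedy is better feeding. Otherwise, noise could hide the induction.

In sensitive strains, RNA can defeat Q-PCR even when counts are highest, probably because stored heme runs short first. Test two-hour seeds at several heme concentrations, including 0.1 and 2 µg/ml. Plate every 30 minutes to 150 minutes, and compare independent RNA yields at both harvests. A reproducible loss of just 30% casts doubt backwards over those harvests. Select the lowest concentration giving sustained viability, reproducible RNA and clear regulation, expecting about 2 µg/ml for a sensitive isolate.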